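Two maps showing no regulatory protein at a gene might seem to prove that it doesn't bind there. But maps made by crosslinking proteins to DNA and retrieving them with antibodies can miss the same occupied sites, possibly because machinery at the start of genes obstructs the procedure.

The difficulty is general. A second method adds little assurance against a fault to which it is equally exposed.

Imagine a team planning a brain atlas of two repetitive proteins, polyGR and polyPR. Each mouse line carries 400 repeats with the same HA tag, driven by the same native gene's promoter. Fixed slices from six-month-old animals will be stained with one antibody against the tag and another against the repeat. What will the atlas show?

The antibodies stand in for the two maps. Although they recognize different parts of the protein, both need enough of their target to be accessible in preserved tissue. If it isn't, the team will record absence twice.

In mice like these, polyGR appears clearly in the cytoplasm of neurons, while polyPR can remain undetectable with both antibodies. That is surprising, since short polyPR made in excess is readily seen in nuclei. Its shape may hide it, or there may be less of it, and no staining fix is established.

The team should first measure RNA by quantitative RT-PCR, targeting tag-containing sequence common to both lines. They should also dissolve unfixed tissue in RIPA buffer with 2% SDS, a detergent that unfolds proteins, and run a sensitive polyPR immunoassay against normal mouse tissue. If the extract is positive and the slices are blank, the atlas entry should read "expressed, location unknown".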